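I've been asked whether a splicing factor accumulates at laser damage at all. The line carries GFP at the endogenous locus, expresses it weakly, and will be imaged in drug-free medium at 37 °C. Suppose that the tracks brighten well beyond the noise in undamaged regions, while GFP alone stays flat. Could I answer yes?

There is a small supply here with two takers, and whatever goes to one is missing from the other's signal. Chemists see that when a base grabs a reactive intermediate meant for another amine, and the desired yield falls. Splicing probably does this to weakly expressed SNRPA1, which hardly marks a track until higher expression, or inhibition of transcription or splicing, makes more available.

My factor could be largely tied up too. But that would mislead me only if I were interpreting a missing stripe, or reading affinity from its height. A shortage of free protein can shrink a stripe, but can't create one, and I'm supposing a clear positive without drugs or overexpression.

So I could answer yes for the tagged protein. I'll report the normalised traces with their controls, and I need no inhibitor or expression series.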